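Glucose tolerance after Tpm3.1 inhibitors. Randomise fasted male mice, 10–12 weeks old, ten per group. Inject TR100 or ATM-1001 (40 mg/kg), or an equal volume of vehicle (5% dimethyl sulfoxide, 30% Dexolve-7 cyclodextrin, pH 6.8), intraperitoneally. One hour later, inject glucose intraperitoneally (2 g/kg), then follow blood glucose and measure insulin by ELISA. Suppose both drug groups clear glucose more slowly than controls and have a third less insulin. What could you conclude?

Let's start with what else goes into the peritoneum. Dimethyl sulfoxide and concentrated cyclodextrin make a hypertonic injection, and cyclodextrins can extract cholesterol, which matters for insulin exocytosis. But Dexolve is a sulfobutyl ether derivative, a poor cholesterol extractor that is rapidly cleared by the kidneys. At an assumed 10 mL/kg, we are also giving only about 0.5 g/kg dimethyl sulfoxide. Above all, every group receives the same vehicle, fasting and handling. These may shift the baseline, but to create the difference they would have to act very differently with drug present, and we have little reason to expect that.

Could drug left in the peritoneum slow absorption of the glucose and so blunt insulin release? We would then expect a lower, later glucose peak. If glucose instead rises normally and stays higher while insulin is lower, that explanation fails. The beta cells are seeing at least as much stimulus, yet less insulin is circulating.

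We can conclude that both compounds, at this dose, acutely impair glucose tolerance and reduce circulating insulin relative to vehicle in male mice. Reduced glucose-stimulated secretion is the likeliest explanation for the insulin result and probably contributes to the slower clearance. Agreement between two inhibitors is consistent with a role for Tpm3.1, although it does not establish the target or exclude an additional effect on peripheral glucose uptake. Isolated islets would test for direct action on secretion, and Tpm3.1 knockouts would test target dependence.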